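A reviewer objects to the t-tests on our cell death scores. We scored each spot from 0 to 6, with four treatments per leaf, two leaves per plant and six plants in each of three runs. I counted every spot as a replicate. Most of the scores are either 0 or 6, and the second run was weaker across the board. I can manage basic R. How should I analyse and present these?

The reviewer is right, because spots on one plant are not independent and your scores are ordinal and nearly binary. I would use a logistic mixed model, which should need no new experiments.

1. Make one row per spot, with run, plant, leaf, treatment and score. Give all 18 plants and 36 leaves unique IDs.
2. Define cell death as a score of 4 or more, and check that a cutoff of 3 gives the same conclusion.
3. With lme4, fit `m <- glmer(dead ~ treatment + factor(run) + (1|plant/leaf), family = binomial, data = d)`. Keep the weaker run, since the run term allows for it. Drop the leaf term if its variance is zero.
4. With emmeans, use `pairs(emmeans(m, ~ treatment), type = "response", infer = TRUE)` for odds ratios, confidence intervals and adjusted P values.
5. Plot all the original scores as stacked bars or dots sized by count, with a panel per run. State the numbers of spots, plants and runs in the legend.

If any treatment always or never causes death, the model will give enormous standard errors. In that case, calculate the proportion of dead spots per plant for each treatment, and compare treatments by paired sign tests with Holm correction. If the intermediate scores matter biologically, use `clmm` from the ordinal package with the same predictors and score as an ordered factor.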